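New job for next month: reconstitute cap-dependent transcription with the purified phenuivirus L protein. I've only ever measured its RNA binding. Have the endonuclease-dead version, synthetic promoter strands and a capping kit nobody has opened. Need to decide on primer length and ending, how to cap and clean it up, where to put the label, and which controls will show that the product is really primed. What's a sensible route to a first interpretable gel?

I'd start with a cap-labelled primer of about 16 nucleotides in two versions, ending in two or three bases complementary to the template's 3′ end. I wouldn't assume more pairing is better, since some viral polymerases seat a primer poorly if it pairs beyond the template base in the incoming nucleotide (+1) site. Terminal repeats allow realignment, so expect some products a repeat longer.

Order them with a 5′ triphosphate or diphosphate, since vaccinia capping enzyme can't cap a hydroxyl or monophosphate. Cap 20 pmol with alpha-32P GTP and fresh SAM for an hour at 37 °C, chase with cold GTP, then gel purify and precipitate with glycogen. Without radioactivity, use an internal fluorophore and purchased capped RNA.

Try 10 µL containing 250 nM endonuclease-dead L, equimolar promoter strands, 50 nM primer, 0.25 mM each NTP, 50 mM HEPES pH 7.5, 100 mM NaCl and 1 mM DTT. Bind the 5′ strand first, then add template and primer. Compare 5 mM magnesium with and without 1 mM manganese for an hour at 30 °C, and run a 20% urea gel.

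Include these controls:

- Omit L, template and NTPs separately, adding a polymerase-dead mutant when available.
- Use a primer three bases longer at its 5′ end, which should shift the product accordingly.
- Compare capped and uncapped primers using cold RNA and labelled NTP, since extension alone doesn't prove cap dependence.

Run a no-primer reaction with labelled NTP too. De novo products show that L is active even if priming fails. If that lane is also blank, try a dinucleotide complementary to the first two template bases before blaming the enzyme.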